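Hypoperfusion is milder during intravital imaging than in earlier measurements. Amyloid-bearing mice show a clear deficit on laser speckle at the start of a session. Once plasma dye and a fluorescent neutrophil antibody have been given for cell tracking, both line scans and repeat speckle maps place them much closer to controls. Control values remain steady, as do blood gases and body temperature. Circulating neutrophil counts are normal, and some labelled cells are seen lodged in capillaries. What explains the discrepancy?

Most likely the neutrophil antibody is treating the deficit you are trying to measure. In amyloid mice, neutrophils plug a small fraction of capillaries, with a disproportionate effect on flow. Anti-Ly6G, which I assume is your label, can raise flow even at a non-depleting labelling dose of about 0.1 mg/kg, probably by weakening adhesion and releasing these stalls. Controls have few stalls to release, so they stay steady and the gap narrows despite equal dosing.

Normal counts therefore don't clear the antibody, and the lodged cells may simply be those that remain. Evidence at labelling doses is mixed, so you need to test yours.

Two other causes are worth considering:

- Anaesthesia or arousal may drift during the session and affect the genotypes differently, even with stable gases. Fix the depth and timing, or image habituated, awake mice.
- The injected volume may improve flow through mild haemodilution. Keep it small, around 50 µl, and matched between groups.

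Since speckle itself changes within a session, a mismatch between techniques is unlikely.

The quickest test is to stagger the additions in a few mice of each genotype. Record baseline speckle, give dextran alone, and measure speckle, line scans and stalls. Then give either the antibody or an isotype with matching fluorophore, dose and volume, and repeat in the same regions at 15, 30 and 60 minutes, scoring blind from the plasma channel.

- Improvement only after the neutrophil antibody confirms a specific effect.
- Improvement after dextran points to volume or time, which a no-injection session will separate.
- Improvement with both antibodies suggests the same, or an Fc effect or contaminant such as azide.

For now, treat the pre-injection values as your best estimate of the deficit, and report the later ones as post-antibody and a probable underestimate. In future, collect flow and stall data with dextran alone, since blood cells show as dark shadows, and give antibody last. If you need simultaneous tracking, use a genetic reporter such as Catchup, or a dose you have shown leaves flow and stalls unchanged in the amyloid mice. Use antibody-naive mice for the test, as effects can outlast a session.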